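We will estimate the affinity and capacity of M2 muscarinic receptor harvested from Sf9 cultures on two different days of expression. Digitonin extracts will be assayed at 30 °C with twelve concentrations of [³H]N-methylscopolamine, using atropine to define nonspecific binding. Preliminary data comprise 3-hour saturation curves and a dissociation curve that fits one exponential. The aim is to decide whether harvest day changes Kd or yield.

Estimates will come from 15-hour incubations. Binding in this system peaks near 20 minutes, then declines to a nonzero plateau lasting from 9 to 21 hours, apparently through redistribution toward lower affinity. Single-exponential dissociation misses this process, so the 3-hour curves would overstate affinity or capacity and will be excluded. For each harvest, we will verify the plateau at 9, 15, and 21 hours below, near, and above Kd, and check those endpoints against an independent saturation curve. A stable plateau will be read as favoring redistribution, and continuing loss as suggesting inactivation.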